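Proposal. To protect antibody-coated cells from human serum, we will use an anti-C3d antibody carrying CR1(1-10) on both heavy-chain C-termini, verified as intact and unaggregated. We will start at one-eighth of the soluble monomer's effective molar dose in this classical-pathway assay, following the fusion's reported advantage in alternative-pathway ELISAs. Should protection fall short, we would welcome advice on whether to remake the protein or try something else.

Review. A damaged preparation would be most readers' first thought, but your verification makes that unlikely. My concern is that a gain from coupling two units is being exported to a different target. Coupled units can reinforce each other where both find a foothold, and elsewhere may simply add up.

The CR1 pair probably owes its large advantage to binding adjacent C3b molecules, whereas your coated cells assemble convertases on C4b. The proposed dose is likely to be about fourfold too low, and you could discard perfectly good protein.

The roughly 6- to 12-fold gain belongs to alternative-pathway assays, and in classical assays you should expect only about twofold. Before remaking anything, titrate around half the monomer's effective dose, with the monomer alongside at the same serum dilution. Treat a classical IC50 ratio of about 1–3 as normal, and take your working dose from that curve.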